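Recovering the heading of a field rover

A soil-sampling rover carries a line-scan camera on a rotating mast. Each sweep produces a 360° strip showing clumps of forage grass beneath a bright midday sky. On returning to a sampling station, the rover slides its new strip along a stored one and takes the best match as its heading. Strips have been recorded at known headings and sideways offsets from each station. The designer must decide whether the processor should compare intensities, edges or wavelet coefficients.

The decision depends above all on giving intensities a fair test. In an untreated strip, the largest differences occur where bright sky overlaps dark grass. These probably drive the match towards aligning nearby silhouettes, which move most when the rover is off station. Edges and wavelet details turn uniform sky into zeros automatically, so their apparent advantage mixes feature extraction with sky removal. Separate the two as follows.

1. Convert the strips to greyscale and choose a sky threshold from the histogram. Inspect the mask to ensure that it spares pale soil.
2. Set sky pixels to zero in both stored and new strips, leaving other intensities unchanged. Zero is not an optimised value, so confirm that it reduces contrast with the terrain. Make this the main baseline, and report raw greyscale beside it.
3. Prepare every encoding at 0.5, 1, 2 and 4°/px. For wavelets, begin with first-level vertical Haar detail magnitudes, and try horizontal details at coarse resolutions.
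4. For each offset, find the circular shift that minimises the summed absolute difference. Count heading errors above 22.5° as failures, and report the offset at which 10% of stations fail. Check that other error thresholds preserve the ranking.
5. Repeat with 5° and 10° of pitch and roll, and with part of the view obstructed.

Credit an encoding only if it beats the sky-zeroed strips. At 1°/px, step 2 alone can move intensities from about last place to level with edges and ahead of wavelets. Expect any wavelet advantage on level ground mainly at the finest resolution, where distant, stable vegetation yields strong coefficients. Downsampling blurs that detail away. Summing coefficient magnitudes down each column shows which objects carry the weight.

These expectations rest on limited simulation evidence, so measure the ranking in the rover's own vegetation and lighting.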